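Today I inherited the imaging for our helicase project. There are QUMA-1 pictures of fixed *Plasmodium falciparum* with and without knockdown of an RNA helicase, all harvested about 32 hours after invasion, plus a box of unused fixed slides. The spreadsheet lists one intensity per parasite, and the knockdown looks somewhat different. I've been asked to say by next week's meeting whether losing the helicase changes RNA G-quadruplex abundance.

These numbers arise when software adds up all the light inside a parasite's outline, nuclei included. Calling that sum RNA assumes the dye is as selective here as in human cells, and it apparently isn't. In fixed parasites, much of the fluorescence looks nuclear and disappears with DNase, and only part responds to RNase. Perhaps telomeric DNA outshines the few RNA quadruplexes in such an A/T-rich organism, though that is unproven.

So I can't answer from the spreadsheet. Nor can I subtract a standard percentage, because the little evidence available is qualitative. I need digestions on the unused slides.

1. I'll permeabilise five slides per condition. One gets DNase at about 0.12 U/µl, one gets RNases A and T1, one gets both treatments, and two get buffer. All spend one hour at 37°C.
2. I'll leave one buffer slide unstained and label the others with 1 µM QUMA-1 and DAPI, then image everything at the same settings.
3. I'll use DAPI to find nuclei and make sure the DNase has done its job.
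4. I'll match parasites by morphological stage. Equal harvest times aren't enough, because a knockdown that slows development would leave less DNA per parasite.
5. Wherever I can resolve them, I'll record nuclear and cytoplasmic intensities separately.
6. I'll estimate the fraction each enzyme removes as (buffer-only − digested)/(buffer-only − unstained). If the double digest still glows, I'll suspect nonspecific binding or unfinished digestion.
7. I'll compare knockdown and control on the signal that survives DNase but is lost with RNase, and call it candidate RNA quadruplex signal in fixed cells.

If this isn't finished by the meeting, I'll present the existing values as QUMA-1 fluorescence with a probably substantial DNA contribution, and say that the helicase question remains open.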